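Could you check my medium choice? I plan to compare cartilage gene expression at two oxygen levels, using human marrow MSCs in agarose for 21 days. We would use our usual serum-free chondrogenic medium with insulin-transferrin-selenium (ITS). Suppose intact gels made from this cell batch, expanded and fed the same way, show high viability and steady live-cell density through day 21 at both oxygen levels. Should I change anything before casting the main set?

Keep your medium. There is a problem when human marrow MSCs expanded in SPE-IV medium go into agarose: serum-free ITS medium that differentiates their pellets fails to keep them alive, although chondrocytes appear to survive. Those cultures should get 5% SPE-IV from embedding onward, which preserves good day 10 viability and allows differentiation.

Your readings, however, would establish survival in your own cells, in intact gels, through your endpoint. Steady live-cell density also shows that the high viability isn't hiding a dwindling population. Cast the main set and feed it as usual.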